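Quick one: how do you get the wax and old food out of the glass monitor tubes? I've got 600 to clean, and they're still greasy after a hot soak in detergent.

Melt the wax out, because detergent barely dissolves paraffin, and a soak tends to spread it over everything as it cools.

Pull any plugs and caps, bundle the tubes loosely, and stand them wax end up in heatproof beakers. Cover them by several centimeters with water and about 1% Alconox or similar, then boil for 20 to 30 minutes or autoclave on a liquid cycle in a tray. The food loosens and the wax floats. Let it cool until the wax sets, and lift it off before removing the tubes, since pulling them through molten wax recoats them. Repeat in fresh solution, flush with hot tap water, rinse in distilled water and oven dry. Poke out stubborn food with a wire, and keep the wax out of the sink.

For the film on this batch, stand the rinsed tubes on a thick pad of paper towel in a metal tray at 80 to 100°C for an hour, so the wax drains and wicks away, then wash once more. Any that stay greasy can have a short soak in xylene or Histo-Clear in the hood, followed by ethanol, water and thorough drying. Ethanol alone won't shift it.

Try 20 tubes first and check that water wets the glass without beading. Switching to reusable plastic caps on the food end will spare you most of this next time.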